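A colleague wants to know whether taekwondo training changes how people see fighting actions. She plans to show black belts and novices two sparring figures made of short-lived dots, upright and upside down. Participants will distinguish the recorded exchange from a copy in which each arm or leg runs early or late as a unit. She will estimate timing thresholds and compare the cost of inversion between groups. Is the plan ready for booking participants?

Give the joints within each limb different time offsets before booking anyone. Her whole-limb shifts look like the more configural test, but in these displays they give about equal thresholds in both orientations. Both groups could appear indifferent to inversion because of the stimulus. Desynchronizing joints within limbs gives thresholds that roughly double with inversion, providing a cost on which to compare the groups.

She should leave out the head and keep three randomly selected limbs per fighter, each with three joints. For the scrambled copy, she should draw three random offsets and shuffle them across the joints of each limb. Both alternatives should run for 1.5 seconds, with nine dots sampling the 18 joints and switching joints after 120 milliseconds. Both must be flipped on inverted trials.

She should then vary the offset spread to reach 75 percent correct in each orientation and calculate inverted threshold divided by upright threshold for each person. With that revision, I recommend that she recruit and compare the ratios of black belts and novices.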